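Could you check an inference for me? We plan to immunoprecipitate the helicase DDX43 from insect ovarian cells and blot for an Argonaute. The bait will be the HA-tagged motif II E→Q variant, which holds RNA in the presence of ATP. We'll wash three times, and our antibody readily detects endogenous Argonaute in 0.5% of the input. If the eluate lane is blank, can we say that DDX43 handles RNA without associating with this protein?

A feeble antibody is the usual suspect behind a blank lane, but yours sees the protein in a small fraction of the input.

I'm more concerned that a grip on one kind of molecule is being taken as a promise of a grip on another. An enzyme's substrate and its protein partners can bind different surfaces, at different stages of its cycle. Jamming that cycle may preserve one contact while spoiling the other, and the outcome needn't be the same across a family.

In your case, RNA is the contact that survives. Although E→Q locks Vasa onto its partners, it makes DDX43 recover its Argonaute partner less well than wild type, possibly by changing its conformation. Your bait thus pushes the result toward a blank, and you could end up denying an association that the normal protein makes.

Put the question to full-length wild-type DDX43. Lyse in 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, with no magnesium or ATP. Hydrolysis needs magnesium, so chelation may keep complexes from coming apart. Bind for an hour at 4°C and wash in the same buffer. Alongside, replace EDTA with 5 mM magnesium acetate, with and without ATP, since nucleotide can either recruit or remove a partner. Divide the Argonaute signal by recovered bait, and judge each condition against untagged cells.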